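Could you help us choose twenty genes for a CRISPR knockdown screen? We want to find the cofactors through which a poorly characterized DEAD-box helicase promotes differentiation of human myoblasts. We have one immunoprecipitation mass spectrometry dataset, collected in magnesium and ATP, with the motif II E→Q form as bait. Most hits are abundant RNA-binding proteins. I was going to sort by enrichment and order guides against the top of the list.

Rebuild the list before buying guides, because your cofactors may be missing. E→Q can lock onto RNA while losing protein partners. Repeat with full-length wild type, lysing and washing in 1 mM EDTA without magnesium or ATP to try to halt release. Success is not guaranteed, so compare bait-specific silver-stained bands against 5 mM magnesium acetate, both alone and with AMP-PNP. Submit samples with and without nucleotide, since each can retain partners the other loses. Draw your twenty from both lists, after filtering against negative controls and confirming by reciprocal immunoprecipitation.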